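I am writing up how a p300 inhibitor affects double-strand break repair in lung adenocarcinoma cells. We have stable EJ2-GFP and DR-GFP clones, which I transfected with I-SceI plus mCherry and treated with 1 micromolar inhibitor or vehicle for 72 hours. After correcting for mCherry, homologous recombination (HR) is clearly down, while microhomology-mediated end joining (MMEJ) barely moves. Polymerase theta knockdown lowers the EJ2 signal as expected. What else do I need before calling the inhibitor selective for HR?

You need to know what the inhibitor does to those clones when I-SceI is left out. If it generates green cells by itself, they could replace the ones lost to MMEJ inhibition. Dividing by mCherry would not remove them, and your knockdown cannot reveal them. This behavior is documented only narrowly, so it has to be measured for each drug and line.

1. Set up four conditions per clone: vehicle alone, inhibitor alone, vehicle with I-SceI, and inhibitor with I-SceI. Keep to 1 micromolar and 72 hours.

2. Compare the first two conditions before anything else. Equal backgrounds mean your present analysis is reasonable. An increase that is appreciable beside the I-SceI signal means you should report confounding and carry out the remaining steps. Taking away each treatment's own background gives just an estimate, as the two sources may interact.

3. Prepare non-replicating reporter plasmids and linearize them in the tube. Different fluorophores let you follow HR, MMEJ, non-homologous end joining (NHEJ), and uptake together. For better polymerase theta dependence, prefer 6-base microhomologies lying 10 bases from the cut to 8-base ones directly flanking it.

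4. Treat parental cells for about two hours, then transfect cut plasmids and, in parallel wells, intact versions. Do both for every treatment, since a p300 inhibitor may change expression. Collect flow data at 24 hours and confirm an unchanged cell cycle profile.

5. Multiply each reporter's positive count by its mean intensity, and divide by the equivalent product for the uptake marker to get F. Compare inhibitor and vehicle on percent repair, which is 100 × F(cut)/F(intact).

6. Verify the plasmids' behavior. Your knockdown should remove something like three quarters of MMEJ, though lines may differ. A DNA-PKcs inhibitor should leave almost no NHEJ and increase HR and MMEJ severalfold.

If plasmid MMEJ drops, withdraw the selectivity claim. Describe chromosomal inhibition as supported but unproven, given the shorter exposure and the absence of native chromatin and replication.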